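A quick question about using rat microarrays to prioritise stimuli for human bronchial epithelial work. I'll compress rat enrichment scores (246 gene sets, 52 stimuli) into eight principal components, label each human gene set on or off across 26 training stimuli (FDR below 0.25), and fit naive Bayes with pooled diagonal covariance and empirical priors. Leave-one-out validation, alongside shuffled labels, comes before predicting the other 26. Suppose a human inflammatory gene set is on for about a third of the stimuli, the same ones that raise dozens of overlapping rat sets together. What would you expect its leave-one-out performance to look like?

I'll follow the inflammatory signal from the rat scores onward. Dozens of overlapping sets rising together in a third of the stimuli make a large, shared source of variance. Could compression leave it behind? That happens to weak or isolated signals, but this one would have to be outranked by eight other patterns. It should land in the first component or two, with some noise averaged away.

Next it meets the independence assumption. On the raw sets, naive Bayes would count the same evidence dozens of times. Here, however, the components are uncorrelated across the 52 stimuli, and the redundancy has been folded into one axis. Some within-class correlation can remain, but it would have to carry much of the separation to matter, and here the class means already differ strongly. Ignoring it probably costs less than estimating a full covariance from 25 examples.

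Finally, the signal is compared with human labels, about nine on and seventeen off. Borderline calls at an FDR of 0.25 and several uninformative components could cost a few predictions. Leaving one out also tilts the prior slightly against its class, which matters little with good separation.

I would expect good leave-one-out performance, clearly above shuffled labels. As a rough estimate, that means 22–24 correct out of 26 and an AUC around 0.9, compared with 65% accuracy for always saying off and a shuffled AUC near or slightly below 0.5. Errors should fall mainly on weak inducers, and I would be comfortable using the model to rank the remaining stimuli for this gene set.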